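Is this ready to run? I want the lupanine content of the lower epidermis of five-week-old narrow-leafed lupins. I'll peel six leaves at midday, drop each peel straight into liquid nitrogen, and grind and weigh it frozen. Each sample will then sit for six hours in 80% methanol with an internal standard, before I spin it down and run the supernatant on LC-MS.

Best answer: An isolated tissue spending hours in liquid is worth a pause, since its contents may change before you measure them. Fresh lupin peels kept that long in incubation medium lose almost all their alkaloids. Nobody knows whether the cells die, metabolize them or export them, so feeding experiments should use whole leaves, peeled at harvest.

All those explanations start with living tissue left to incubate, however, and you have none. Freezing stops its activity at the moment of peeling, and the methanol quenches metabolism. Lupanine that leaves the ground cells enters the very liquid you will inject.

Your soak is an ordinary extraction, so run it as written, and normalize each result to tissue mass and the internal standard.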